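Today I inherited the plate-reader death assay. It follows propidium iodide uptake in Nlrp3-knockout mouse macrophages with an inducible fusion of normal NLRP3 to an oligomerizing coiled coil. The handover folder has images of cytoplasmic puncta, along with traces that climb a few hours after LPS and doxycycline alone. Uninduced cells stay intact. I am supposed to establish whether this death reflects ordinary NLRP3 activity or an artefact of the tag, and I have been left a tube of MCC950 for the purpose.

Suppose the cells die straight through MCC950. I could not call that an artefact. The drug keeps the NACHT domain closed, and a scaffold that clusters NLRP3 into activity probably works against that closure. Resistance is plausible despite the normal sequence, and pretreating would not cure it. What I need most is inhibitors that act in other ways.

I will first repeat the imaging and measure IL-1β after priming and induction, both with and without nigericin, to be sure that the puncta come with trigger-free signalling.

Then I will run MCC950 from 0.1 to 10 µM next to four others. Oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM act covalently, CY-09 at 1.5–6 µM reportedly targets the ATP site, and G5 at 0.3–1.25 µM acts through deubiquitinases. Everything goes in 30 minutes before LPS and doxycycline. At about 11 hours I will take the background-corrected dye signal, collect medium for ELISA, and convert both readings to 100 × treated/vehicle for that construct.

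To trust an unchanged trace, I need MCC950 to work on nigericin-treated wild type and on R258W, which is spontaneously active but still inhibitable. I also need the whole panel on a trimerized pyrin domain. It has no NACHT, so any dose that suppresses it is affecting something else and gets dropped. Uninduced wells with compound will show direct toxicity.

Finally, I will make the Walker A version of the fusion so that it cannot bind ATP.

Protection by the other drugs and by that mutation would mean that the fusion signals through NACHT, whatever MCC950 does. Only if none of them helps will I suspect the coil of simply bundling pyrin domains.

I am extrapolating from cytokine behaviour in a handful of engineered constructs, with an inferred mechanism, so the paired ELISA is my check on the dye.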